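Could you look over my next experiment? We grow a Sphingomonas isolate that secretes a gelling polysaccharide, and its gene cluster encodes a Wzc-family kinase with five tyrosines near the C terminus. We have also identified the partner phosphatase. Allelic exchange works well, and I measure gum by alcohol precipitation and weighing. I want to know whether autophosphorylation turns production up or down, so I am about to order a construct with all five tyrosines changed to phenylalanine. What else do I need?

Save that construct for later, because it could give you the opposite of the true answer. In this family, an unphosphorylated tail can hold the next subunit through a tyrosine hydroxyl. Phosphate disrupts that contact, and so can phenylalanine. Your mutant might carry no phosphate yet behave as though it did. Keep all five tyrosines and work as follows.

1. Locate the catalytic Walker A lysine by alignment and change it to alanine. Keep the gene in place, since export may need the protein even without its activity.
2. Delete the phosphatase in a second strain to raise phosphorylation. Changing its catalytic cysteine, if present, to serine is an alternative, although the phenotypes can differ.
3. Combine the mutations in a third strain. It should match the inactive kinase if the phosphatase works by reversing this kinase's activity.
4. Weigh gum from replicate cultures of all three and the parent, and normalize to biomass. Colony appearance can conceal an increase.
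5. Blot for kinase and phosphotyrosine. Verify inactivation by comparing the double mutant with the phosphatase deletion, since the parent's signal may already be undetectable. The inactive protein can be scarce even when gum increases.

More gum from the inactive kinase and less from the phosphatase deletion indicates inhibition by phosphorylation. The opposite pattern indicates stimulation. If both fall, cycling is possible, but so are protein loss and impaired nucleotide binding.

Now use tail substitutions to map residues, calling them unphosphorylated mimics only if they match the inactive kinase. If they disagree, compare oligomer sizes by size-exclusion chromatography with light scattering. Include phosphatase-treated wild type, because recombinant kinase may purify already phosphorylated.

The misleading reversal is known from one organism, and its mechanism is inferred, so let your strains decide the direction. They will not distinguish the tail from the kinase's other targets.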